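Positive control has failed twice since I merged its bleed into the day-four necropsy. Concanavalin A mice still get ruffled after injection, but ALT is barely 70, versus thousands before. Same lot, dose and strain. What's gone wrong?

You're almost certainly bleeding too late. After intravenous concanavalin A, ALT peaks at roughly 8 to 24 hours and then falls quickly, so 70 on day four fits a normal response that has resolved. The ruffling also suggests that the material is still active.

Here is what I'd do, in order of preference:

1. Restore the early bleed at the time that previously gave you thousands, and keep the day-four necropsy. About 50 to 100 µL from the saphenous or submandibular vein is usually enough, but check the analyzer's minimum volume and whether diluted serum is acceptable.
2. If you want a single collection, inject the positive controls on day three, about 12 to 24 hours before necropsy. This verifies injury and the assay, although the controls no longer share the test groups' schedule.

You may be able to salvage the two runs by staining any saved liver with H&E. Residual necrosis, inflammation or repair would show that the control worked, since these outlast the ALT rise. If an early bleed also comes back low, prepare fresh solution and confirm that the full dose enters the vein.

If your test groups were also bled only on day four, you could have missed a transient rise in them too, so give them the early bleed before calling them negative.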